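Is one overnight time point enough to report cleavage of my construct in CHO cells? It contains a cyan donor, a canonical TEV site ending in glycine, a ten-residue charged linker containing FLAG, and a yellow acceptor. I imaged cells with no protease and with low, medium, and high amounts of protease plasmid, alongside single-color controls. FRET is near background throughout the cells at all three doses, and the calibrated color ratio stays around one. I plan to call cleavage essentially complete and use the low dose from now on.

Divide the corrected FRET efficiency with protease by the efficiency without it, and if the result is near zero, report essentially complete cleavage as you planned.

Overnight expression becomes an unsafe assumption when the site lies directly beside a folded domain. Access is then probably restricted, most molecules may remain intact, and replacing the glycine after the cut with methionine can leave hardly any cleavage. Your construct already has a charged linker separating the glycine from the acceptor, so that cause is absent and the ordinary analysis applies.

First, use your single-color controls to remove donor bleed-through and direct acceptor excitation, then obtain an efficiency E for each cell. The cells without protease should show clear FRET, since they supply your reference.

Second, compute R = E(with protease)/E(without protease), using the control mean as the denominator. Report 1 − R as the approximate cleaved fraction, and show the individual cells so that readers can see the spread.

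Third, plot R against plasmid dose. Uniformly low values across your three doses mean that the endpoint has plateaued. More protease or a longer incubation would add little, and the low dose is a sensible working condition.

Fourth, include the calibrated donor-to-acceptor ratio. Its staying near one indicates that the released acceptor remains present, so you have no sign of degradation to pursue with a proteasome inhibitor.

You meet the usual acceptance criteria of almost no residual FRET at a modest dose, little variation among cells, and balanced fluorophores. Go ahead without recloning. Your conclusion concerns the extent of cleavage by the next morning for this construct in these cells. It does not give a cleavage rate, but you do not need one for the statement you want to make.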